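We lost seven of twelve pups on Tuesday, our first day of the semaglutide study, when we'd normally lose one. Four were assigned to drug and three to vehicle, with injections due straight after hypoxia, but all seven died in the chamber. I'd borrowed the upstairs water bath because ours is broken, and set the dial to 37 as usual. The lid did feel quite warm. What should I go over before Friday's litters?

My bet is that the borrowed bath overheated them, since an extra degree or two during hypoxia sharply increases mortality. Semaglutide can't be responsible, because none of the seven had received it.

Do a full run without pups and check these in order:

1. Measure the temperature. With the dial at 37, the lid on and gas flowing, put a trusted probe in the water, on the chamber floor and at pup height. Adjust until the chamber holds your usual value, typically 36 to 37°C. Match your old immersion depth and cover arrangement, and look for hot spots if the bath doesn't circulate.
2. Confirm the oxygen with a calibrated meter inside the chamber, especially if the cylinder or mixer has changed.
3. Check the flow and outlet, as moving the rig may have kinked a line and let carbon dioxide build up.

If all three pass, review anaesthesia time, recovery before hypoxia and pup weights, particularly if the deaths clustered in one litter.

On Friday, start with a few pups, leave the probe beside them, and stop if the temperature climbs or they develop gasping or long pauses in breathing. Postpone if the bath won't hold steady. Report the losses to your vet, and keep Tuesday's five survivors out of the main analysis, since their insult probably wasn't comparable.

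Separately, semaglutide can cause hypoglycaemia in injured mouse pups, which may mask protection. Check blood glucose in both groups before dosing and at 30 minutes, 2 hours and 24 hours. If it falls, give 2 mg/g glucose orally, recheck and consider a lower semaglutide dose.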